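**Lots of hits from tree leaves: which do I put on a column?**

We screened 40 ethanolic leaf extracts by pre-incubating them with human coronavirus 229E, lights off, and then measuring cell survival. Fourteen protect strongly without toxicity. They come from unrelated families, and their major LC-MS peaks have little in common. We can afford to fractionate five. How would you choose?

**Best answer:** Find out how much of each hit is pheophorbide A. Most alcoholic extracts of green tissue contain this chlorophyll derivative, and around one part per thousand can make an extract look excellent against an enveloped virus, lights off or not. Your major peaks would never reveal it, and sorting by protection rewards it.

Measure it in every extract against an authentic standard, using HPLC at 650 nm. Next, run the pure compound through your exact assay three times, with closely spaced concentrations where the curve is steep. Don't borrow a published EC50: experience across labs is mixed, and this checks whether it matters for you.

Fit P(c) = c^h / (EC50^h + c^h), with h as the slope. Evaluate it at c = extract dose × pigment mass fraction, and subtract that from observed fractional protection. Dilute wherever the prediction approaches 100%, since saturation conceals other actives.

Among extracts still protecting above 80%, choose those with the largest excess beyond measurement and prediction error. That identifies unexplained activity, though it doesn't guarantee a new antiviral.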